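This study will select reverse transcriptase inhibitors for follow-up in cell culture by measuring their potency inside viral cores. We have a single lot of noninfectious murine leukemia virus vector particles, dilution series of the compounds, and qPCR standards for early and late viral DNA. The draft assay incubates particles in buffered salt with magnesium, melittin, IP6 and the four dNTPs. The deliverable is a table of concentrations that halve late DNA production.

Before any curves are fitted, the draft assay will be supplemented with 6.7 mM neutralized ATP. Cores given only IP6 and dNTPs make very little long DNA, leaving too narrow a signal range for a reliable IC50. Equimolar CTP is an alternative. GTP, UTP and additional IP6 are unsuitable, because they improve core survival without restoring full activity.

The other final concentrations will be 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6, 6.25 µg/mL melittin, and 52, 60, 46 and 80 µM dATP, dCTP, dGTP and dTTP, respectively.

Following DNase treatment and inactivation, particles will react for 10 hours at 37 °C, and column-purified DNA will go to qPCR. We will subtract the no-dNTP background, express late copies as a fraction of the vehicle control, and fit that fraction against log dose.

A run will be accepted only if the vehicle signal clearly exceeds both background and an AZT triphosphate control. ATP-free wells will test the ribonucleotide requirement, which is unexplained and may change with higher dNTPs or different free magnesium.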